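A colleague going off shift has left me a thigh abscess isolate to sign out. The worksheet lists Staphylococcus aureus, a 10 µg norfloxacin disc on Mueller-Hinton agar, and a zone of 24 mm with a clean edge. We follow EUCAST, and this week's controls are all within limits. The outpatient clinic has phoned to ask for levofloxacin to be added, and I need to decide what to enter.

Can I infer levofloxacin from this disc? EUCAST allows it for staphylococci with norfloxacin zones of at least 17 mm, and this one passes.

A reading of 24 mm would stop me if the organism were Staphylococcus pettenkoferi. That species usually gives about 36 mm, so a resistant isolate can lose more than 10 mm and remain above the cutoff. There I would hold the result and measure a levofloxacin MIC.

The worksheet, however, says S. aureus. The screen is well validated in this species, and 24 mm is an ordinary zone for it. There is no large drop from the usual size hiding behind the pass. The controls are acceptable and the edge is clean, so I have no technical reason to doubt the measurement either. An MIC would cost the clinic another day with no particular concern to resolve.

I will enter levofloxacin as "susceptible, increased exposure" (I), attach our standard comment about high-dose therapy, and release the report now.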